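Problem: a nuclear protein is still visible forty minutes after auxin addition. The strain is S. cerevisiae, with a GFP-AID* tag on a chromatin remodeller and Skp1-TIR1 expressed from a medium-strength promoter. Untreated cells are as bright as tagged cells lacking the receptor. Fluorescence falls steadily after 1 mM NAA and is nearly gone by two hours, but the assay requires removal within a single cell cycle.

Most people would add more auxin and keep the fusion, trusting its assembly advantage and its record in fission yeast. In budding yeast, however, fusing Skp1 to TIR1 can itself slow degradation. Swap in plain rice TIR1 under the same promoter. Expect nuclear clearance in tens of minutes, at the cost of roughly a third of the untreated level. The evidence is limited to reporters, so repeat the time course and measure leak without auxin as 1 − F(receptor)/F(no receptor), using background-subtracted fluorescence. If that loss is unacceptable, keep the fusion and treat earlier.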